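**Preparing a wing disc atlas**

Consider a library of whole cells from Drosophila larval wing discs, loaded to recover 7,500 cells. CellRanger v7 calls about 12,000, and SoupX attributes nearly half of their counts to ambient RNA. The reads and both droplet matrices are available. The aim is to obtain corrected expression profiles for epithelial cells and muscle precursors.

Subtracting that much could destroy real signal. Whole-cell contamination is commonly 10% or less, and this library has 4,500 unexpected barcodes. SoupX measures contamination through markers appearing where they do not belong. Empty droplets accepted as cells appear wholly contaminated, and including them can make the estimate several times too large.

Begin with a histogram of log UMIs for the called barcodes. If it has a separate lower mode, repeat `cellranger count` with `--force-cells=9000`, a fifth above expected recovery. A remnant of that mode should persist, since it shows that the cutoff lies beyond the good cells. Increase the number if none remains.

Next, place a threshold at the minimum between the modes, choosing it afresh for every library. Cluster provisionally and remove barcodes below it unless they express distinctive markers. Recluster the remainder and supply their counts and labels to SoupX with the unfiltered matrix. Examine the `autoEstCont` estimate before applying `adjustCounts`.

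Support for this procedure is narrow, and it can harm the data if the loading count is unreliable. Agreement among estimates at several nearby caps matters more than any particular setting.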